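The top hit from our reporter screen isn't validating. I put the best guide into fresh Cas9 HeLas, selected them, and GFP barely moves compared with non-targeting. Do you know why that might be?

Either the knockout is incomplete or the hit was false. Sequence the cut site first, and check whether the gene's other guides scored.

1. Editing may be low, or the protein may linger. Check Cas9 activity with a GFP guide, reselect if needed, and read at 10 to 14 days, since GFP is also slow to clear.
2. If only one guide scored, suspect noise or an off-target effect, and test two new guides.
3. The assay may differ from the screen, so match the reporter clone, stimulus and timing.
4. Sorting can enrich strongly on a small shift, so compare the fraction inside your original gate.

If two guides edit well under matched conditions and do nothing while a positive control works, move to your next hit.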